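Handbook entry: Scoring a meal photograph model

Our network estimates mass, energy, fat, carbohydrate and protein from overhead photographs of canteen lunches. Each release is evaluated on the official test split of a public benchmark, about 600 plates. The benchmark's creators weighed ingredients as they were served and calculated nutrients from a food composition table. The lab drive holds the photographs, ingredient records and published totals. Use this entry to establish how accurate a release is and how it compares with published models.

A score taken straight from the published totals can blame the network for recording mistakes. An inflated ingredient weight corrupts every nutrient it supplies, so a sensible prediction looks far too low. Gross errors in under 1% of plates can substantially raise mean absolute error (MAE) and widen agreement limits up to about tenfold. Complete steps 1 to 3 before opening any predictions.

1. Tabulate quartiles, standard deviation and extremes for every target in every split. You are looking for impossibilities, such as a lunch weighing several kilograms. Skew alone is normal.
2. Compare each ingredient's weight with its usual portions, and confirm that ingredients sum to the stated totals. A believable plate mass can conceal an absurd dressing weight that still inflates fat and energy.
3. View the photographs of flagged plates. Change a weight only on independent evidence, such as a clear decimal slip, then recompute mass and all nutrients. Keep real large servings, exclude irreparable records from the corrected version, and log each decision so others can check it.
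4. Score identical predictions against both label sets. With d as prediction minus reference, MAE is mean(|d|), percentage error is 100 × MAE / mean(reference), and Bland–Altman limits are mean(d) ± 1.96 × SD(d). Recompute the reference mean each time, because repairs shift it too.
5. Report both versions, with counts of changed and excluded plates. The original allows comparison with published models, while the corrected better reflects accuracy. If the audit finds no errors in the split, one evaluation suffices.
6. Examine the Bland–Altman plots for isolated points that still set the limits, and inspect plates that nearly all releases miss. They may have unlisted ingredients or just be difficult, so a large residual never justifies removal by itself.

Do all this before weeding out poor test photographs, which tends to gain a few percentage points at most.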